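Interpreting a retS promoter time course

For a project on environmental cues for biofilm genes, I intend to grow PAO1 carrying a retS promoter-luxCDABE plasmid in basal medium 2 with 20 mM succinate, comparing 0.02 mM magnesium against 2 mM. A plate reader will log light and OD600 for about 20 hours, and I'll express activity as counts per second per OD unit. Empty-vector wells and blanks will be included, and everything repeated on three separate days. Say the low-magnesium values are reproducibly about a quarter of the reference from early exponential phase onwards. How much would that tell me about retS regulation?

My first thought is that a hundredfold cut in magnesium could slow growth and distort light per OD. But 20 µM should still support early exponential growth, with limitation biting mainly as the cells accumulate and use it up. A growth artefact should therefore widen late in the run, whereas this difference is already fourfold early and then persists. Dividing by OD handles unequal biomass, and slower dilution of luciferase would, if anything, raise the signal. I can check by plotting activity against OD, using readings comfortably above the blank.

I also wonder about the reporter, since lux needs oxygen, reduced flavin, ATP and NADPH, and plasmid copy number can vary. Empty-vector wells only give me background. Still, these effects would have to remove three quarters of the light from cells that are actively growing, which seems unlikely at this magnesium level, where other lux fusions can be expected to work normally. A constitutive promoter on the same backbone would size up any smaller contribution.

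Low magnesium can also encourage clumping and attachment, making OD less reliable. That should matter mostly later, and cells lost from suspension would tend to lower OD and inflate the ratio, so it is a poor explanation for an early drop.

I would read the result as good evidence that magnesium limitation lowers retS promoter activity, by roughly fourfold as this reporter measures it, and I would quote the exponential-phase comparison. Because RetS restrains the GacS pathway, that direction fits a shift towards biofilm gene expression. It wouldn't yet show lower RetS protein, more biofilm or direct repression by any particular regulator. I would next measure the native transcript by RT-qPCR and test the fusion in a phoP mutant, since PhoPQ is the obvious magnesium-responsive candidate.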